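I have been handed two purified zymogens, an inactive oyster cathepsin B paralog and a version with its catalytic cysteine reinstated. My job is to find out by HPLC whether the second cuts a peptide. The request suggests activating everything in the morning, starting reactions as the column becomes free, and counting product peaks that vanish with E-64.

I cannot leave activated enzyme waiting, because a revived paralog may consume itself. I will try activations of a few minutes, stop the pepsin, add peptide immediately, and queue only quenched samples. Nor can I require peaks to vanish, since catalysis can return without normal E-64 sensitivity or probe labeling. I will count product that reproducibly grows with processing and enzyme concentration, provided the matched parent and pepsin-only mock make none. A gel must show surviving, processed parent. Precedent is thin, so I will also test a delayed aliquot for decay.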